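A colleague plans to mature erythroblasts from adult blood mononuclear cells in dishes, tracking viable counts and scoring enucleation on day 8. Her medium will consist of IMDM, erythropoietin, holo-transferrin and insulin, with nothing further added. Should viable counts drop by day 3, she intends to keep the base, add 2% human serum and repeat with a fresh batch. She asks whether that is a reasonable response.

Add the serum as planned, preferably from the outset. The base deserves attention when fully supplemented cultures enucleate poorly, since human plasma-like medium (HPLM) gives these cells roughly double the day 8 enucleation of IMDM when plasma or serum is present. Her recipe, however, contains no serum, plasma or other cholesterol source. Without one, viable counts fall within three days in HPLM too, so swapping bases would not rescue it. She should correct the supplements, check survival on day 3, and then calculate day 8 yield as cell count times enucleated fraction.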